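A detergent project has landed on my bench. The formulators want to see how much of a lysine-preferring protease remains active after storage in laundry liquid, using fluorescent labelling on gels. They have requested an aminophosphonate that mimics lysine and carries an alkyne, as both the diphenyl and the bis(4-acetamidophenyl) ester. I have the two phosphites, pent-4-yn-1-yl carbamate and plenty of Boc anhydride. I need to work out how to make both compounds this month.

The Boc anhydride can stay on the shelf. Singly protected 5-aminopentanal closes into a ring, and protecting it twice leaves the Lewis acid condensation at no more than about 5%, perhaps through loss of one Boc. I also rule out phthalimide, since hydrazine could attack my aryl esters. Both probes should come from 5-azidopentanal, for which roughly two-thirds is a reasonable condensation yield to hope for.

I start by heating 5-bromopentan-1-ol and sodium azide in water for 18 hours at 80 °C. After ether extraction, all inorganic azide must be washed away before the material meets acid, copper or dichloromethane. Given the explosion risk, I keep the scale small, use a shield and distil nothing. Four hours with Dess-Martin periodinane in dichloromethane, from 0 °C up to room temperature, provides the aldehyde.

Here I split the batch, because the phosphites need different conditions. The triphenyl flask gets catalytic copper(II) triflate in dichloromethane. The acetamidophenyl flask gets boron trifluoride etherate in acetonitrile. Each is stirred with the carbamate for 16 hours at room temperature. The alkyne and azide can coexist with the copper, provided I add no reductant that encourages them to click.

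To uncover each amine, I allow about 72 hours with polymer-supported triphenylphosphine in THF at room temperature. Water is needed to break down the iminophosphorane, and filtration removes the resin. The infrared azide band should disappear, while NMR and mass spectra should show an intact alkyne and two aryl esters.

Precedent is sparse, so I will take a little of each through the reduction first. The required moles divided by my multiplied step yields will set the scale. Finally, I will check the enzyme by progress curves and jump dilution, and run an inhibitor-pretreated lane, before the formulators rely on any band.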